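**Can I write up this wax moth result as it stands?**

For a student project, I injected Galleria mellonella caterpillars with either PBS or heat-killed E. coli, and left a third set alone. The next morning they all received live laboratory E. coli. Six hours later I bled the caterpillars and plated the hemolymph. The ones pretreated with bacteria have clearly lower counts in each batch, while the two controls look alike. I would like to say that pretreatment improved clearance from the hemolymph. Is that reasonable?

**Best answer:** Yes, that is the natural reading. The thing I looked for was whether pupation fell between your injections. In mosquitoes treated as larvae and challenged as adults, killed E. coli can leave essentially no protection, probably because the material does not last. Such experiments call for live bacteria, with undegradable beads for comparison. Your animals were caterpillars from start to finish, so nothing had to survive metamorphosis and you do not need those extra groups.

Go ahead with the standard analysis. For each animal, calculate colony-forming units per mL as colonies × dilution factor ÷ mL plated. Compare log-transformed loads with treatment and batch in the model, and state how you handled plates without colonies. Treat each caterpillar as one observation, however many plates it supplied. Report the difference from PBS with a confidence interval, and show the untouched animals alongside.

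Include the usual sterility check on your heated suspension. Then describe the result as improved short-term clearance from larval hemolymph. Claims about survival or lasting memory would need their own measurements.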